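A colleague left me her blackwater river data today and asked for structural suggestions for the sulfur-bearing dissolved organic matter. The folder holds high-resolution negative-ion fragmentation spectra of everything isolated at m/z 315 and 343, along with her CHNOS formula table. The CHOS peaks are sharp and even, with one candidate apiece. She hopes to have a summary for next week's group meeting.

One candidate apiece only means one among the elements she allowed. Ions with P, Cl or F could sit unresolved under those sharp peaks, and I'd never notice if I kept only losses fitting her formulas. Before filtering, I'll calculate measured precursor minus product masses for all singly charged pairs per window, unassigned peaks included. I'll match them within ±0.2 mDa to negative-mode reference losses covering those three elements too. Wherever contradictions recur beyond what decoy losses give, I'll widen the formula search. That would still be inference, so I'll check isotopologues before suggesting structures.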